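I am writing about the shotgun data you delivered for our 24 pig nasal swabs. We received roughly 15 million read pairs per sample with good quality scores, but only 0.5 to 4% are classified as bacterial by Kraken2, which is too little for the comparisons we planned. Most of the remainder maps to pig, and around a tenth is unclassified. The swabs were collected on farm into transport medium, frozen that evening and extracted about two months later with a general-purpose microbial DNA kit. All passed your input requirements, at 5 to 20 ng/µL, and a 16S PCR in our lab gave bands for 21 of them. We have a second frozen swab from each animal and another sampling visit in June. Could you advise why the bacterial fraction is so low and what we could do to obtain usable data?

The low bacterial fraction is typical of nasal swabs extracted without host depletion, and does not suggest a sequencing fault. One pig cell holds about a thousand times as much DNA as a bacterium, so samples can pass input checks and 16S PCR while being almost entirely host.

I would proceed as follows:

1. Reanalyse the existing reads, removing pig sequences and classifying against a broader database such as GTDB. Your 75,000 to 600,000 bacterial pairs per sample may support comparisons of dominant taxa.
2. For community composition, run 16S sequencing on the existing extracts, with blanks. This is the cheapest route to usable data.
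3. For genes or strains, deplete host DNA before extraction, using a kit such as QIAamp DNA Microbiome or MolYsis. Pilot this on spare frozen swabs before committing your duplicates, since depletion also removes DNA from bacteria damaged by freezing.
4. In June, keep swabs chilled and deplete within 24 hours, or freeze them in about 20% glycerol. Avoid lysing preservatives, and include field blanks and a mock community.
5. Before sequencing, compare treated and untreated portions by pig and 16S qPCR. Check profiles too, as Mycoplasma and Pasteurellaceae may be lost.

If depletion performs poorly, sequence your best existing libraries more deeply. At 4% bacterial, 50 million pairs would give about two million bacterial pairs.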